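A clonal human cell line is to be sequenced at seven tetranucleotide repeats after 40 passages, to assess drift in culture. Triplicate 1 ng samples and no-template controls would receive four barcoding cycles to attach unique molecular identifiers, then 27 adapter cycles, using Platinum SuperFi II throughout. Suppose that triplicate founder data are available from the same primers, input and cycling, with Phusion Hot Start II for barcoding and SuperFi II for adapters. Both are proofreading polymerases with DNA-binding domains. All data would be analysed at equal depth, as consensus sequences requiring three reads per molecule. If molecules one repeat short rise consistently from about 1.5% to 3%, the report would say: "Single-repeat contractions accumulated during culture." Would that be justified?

Let's see whether the counts could support it first. A nanogram is about 300 copies of each locus, so we're comparing roughly five short molecules with nine, and fewer after incomplete recovery. That's thin for one tube, but a consistent rise across triplicates and seven loci could be more than sampling noise. Input and depth are matched, and the blanks should reveal reagent contamination.

So suppose the difference is reproducible. What else makes a molecule one repeat short? Polymerase slippage does, and that is its commonest product. The identifiers should deal with most slippage during the 27 adapter cycles, because a slipped copy is generally outvoted by its family. That stage also uses the same enzyme in both datasets, so whatever leaks through should be similar.

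But what about a slip while the identifier is being attached? Then the first tagged copy is already short, all its descendants agree, and the consensus records a convincing contraction. Requiring three reads, or thirty, won't remove it. The founder's 1.5% could therefore be largely stutter from barcoding, and barcoding is exactly where the enzyme changes, from Phusion in the founder to SuperFi II at passage 40.

Can we assume those two slip equally? Both proofread, but a looped-out four-base repeat can sit behind a correctly paired end, leaving the exonuclease little to recognise. Both have DNA-binding domains, but that doesn't make their pausing, dissociation or buffers equivalent. I can't say which would stutter more, yet we need only an extra 1.5 percentage points to explain everything. An enzyme effect would also recur across replicates and loci, so consistency doesn't separate it from drift, and blanks have no repeats to slip on.

Real contractions may have accumulated, but this comparison couldn't distinguish them from the change of enzyme, so the sentence wouldn't be justified. I'd run founder DNA in triplicate alongside the passage 40 samples, with SuperFi II throughout, and report accumulation only if the rise persists against that baseline.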